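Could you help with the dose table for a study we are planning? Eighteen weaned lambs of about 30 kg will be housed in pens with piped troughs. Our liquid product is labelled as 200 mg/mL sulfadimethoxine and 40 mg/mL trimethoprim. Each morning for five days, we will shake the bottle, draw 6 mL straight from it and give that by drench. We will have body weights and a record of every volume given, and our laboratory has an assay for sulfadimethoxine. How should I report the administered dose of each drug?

You can calculate both doses from the label. That approach becomes unreliable when a concentrated stock is pumped into drinking water, where most of the trimethoprim can fail to reach the trough even with sulfadimethoxine near target. Your lambs will receive well-mixed, undiluted product directly, so that loss does not apply and you need no extra assay.

1. Check that the drench gun delivers its set volume, and keep shaking the bottle before use.
2. Record each dose, noting any spillage.
3. Multiply the volume by each labelled concentration and divide by the lamb's weight.

For a 30 kg lamb, sulfadimethoxine comes to 6 × 200 / 30 = 40 mg/kg daily. Trimethoprim is one fifth of that, or 8 mg/kg daily.

These figures describe what goes into the mouth. They do not give the plasma ratio, and in weaned lambs very little oral trimethoprim reaches the blood. Head the columns "administered dose" and fill them in using the labelled 5:1 ratio.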